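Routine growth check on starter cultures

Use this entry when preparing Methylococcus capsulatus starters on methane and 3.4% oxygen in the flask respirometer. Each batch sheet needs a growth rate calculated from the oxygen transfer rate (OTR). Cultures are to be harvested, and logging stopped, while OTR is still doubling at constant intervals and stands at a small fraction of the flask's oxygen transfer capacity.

1. Note where logging ends. On oxygen-poor gas, this organism's OTR slows hours before reaching a plateau, which biases fits that extend that far. These starters are harvested during steady doubling, so their records contain no such stretch.
2. Plot ln(OTR) against time and drop the lag, because it precedes exponential growth.
3. Fit one line through all remaining readings, including the last, since they all represent unrestricted growth.
4. Enter the slope on the batch sheet as the growth rate, without adjustment.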